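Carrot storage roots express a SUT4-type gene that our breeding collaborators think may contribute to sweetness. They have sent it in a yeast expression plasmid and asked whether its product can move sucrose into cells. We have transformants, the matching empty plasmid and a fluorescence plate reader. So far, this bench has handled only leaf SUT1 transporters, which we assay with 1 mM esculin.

The essential change for this job is more substrate. At our customary 1 mM, a low-affinity transporter may be so sparsely occupied that it gives no signal above the empty plasmid, even while a SUT1 control performs well.

1. Make 8 mM esculin in 25 mM citrate or phosphate buffer at pH 5, and dilute portions to 4, 2 and 1 mM. Inspect for crystals, since undissolved dye makes the dose unreliable. Avoid high calcium, as 50 mM calcium chloride is strongly inhibitory.
2. Pellet carrot-construct and empty-plasmid cells for all four doses. Each dose needs its own baseline because background may increase with concentration.
3. Resuspend in 200 µL of esculin solution and shake at 30 °C for 60 minutes to let the dye accumulate.
4. Centrifuge for five minutes at 1,300 × g and wash twice in 200 µL of buffer, so that free dye is not counted.
5. Excite at 367 nm, record at 454 nm and divide by OD600 to correct for unequal cell numbers.
6. Adopt a dose that reliably distinguishes the two strains. The 8 mM starting point rests on thin evidence from potato SUT4, and other groups have had mixed outcomes, so let your own repeats decide.
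7. Vary pH once you have a signal. Transporters differ in their preferences, and more acid is not always better.
8. Repeat the incubation with 20 mM sucrose, using glucose and sorbitol separately to control for general sugar and osmotic effects. Look for a distinctly larger fall with sucrose. Expect much of the signal to remain, because the competitor is only in modest excess over 8 mM dye.
9. If no dose works, measure radiolabelled sucrose uptake before reporting inactivity. Extra esculin is unlikely to help a protein that cannot carry it or that stays on internal membranes.
10. Compare breeders' alleles only after the wild type passes, since differences at background mean nothing.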